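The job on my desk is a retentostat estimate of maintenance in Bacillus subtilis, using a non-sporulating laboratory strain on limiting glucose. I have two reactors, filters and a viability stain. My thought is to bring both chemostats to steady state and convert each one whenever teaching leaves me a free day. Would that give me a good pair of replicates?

I need firm dates, because steady state does not guarantee interchangeable cells. In glucose-limited, protein-secreting Komagataella phaffii Δflo8 at 0.025 h⁻¹, lengthening the chemostat from 12 to 18 days nearly doubles later retentostat maintenance, despite both exceeding five volume changes. That is not established for Bacillus, so I can assume neither the same penalty nor a harmless wait. I will pick my free day first and time both inoculations so that the cultures switch shortly after confirmed steady state, with identical chemostat durations. If one slips, it gets its own analysis.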